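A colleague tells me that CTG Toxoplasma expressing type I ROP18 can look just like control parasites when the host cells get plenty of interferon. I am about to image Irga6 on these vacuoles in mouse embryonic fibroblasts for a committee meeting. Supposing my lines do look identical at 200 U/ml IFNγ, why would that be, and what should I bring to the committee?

The effect is real, but its cause is unresolved. ROP18 leaves less Irga6 on CTG vacuoles in these cells, yet the difference fades from view above about 3 U/ml. Perhaps there is too much Irga6 for the available kinase, or perhaps ROP18 needs other virulent-strain factors under those conditions. Offer both only as possibilities.

The remedy holds regardless. Induce at 0.3 U/ml alongside 200, include kinase-dead and empty-vector lines, and quantify each vacuole's brightness as well as the fraction stained. Lead your presentation with the low-dose intensities.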